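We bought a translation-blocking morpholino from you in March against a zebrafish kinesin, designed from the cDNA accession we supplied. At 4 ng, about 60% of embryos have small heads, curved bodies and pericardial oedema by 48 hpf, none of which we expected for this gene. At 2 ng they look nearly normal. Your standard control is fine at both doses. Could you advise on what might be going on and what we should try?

The likeliest cause is off-target toxicity, often mediated by p53. Small heads, curved bodies and oedema appearing over a twofold dose range are typical. These effects depend on sequence, so a healthy standard control clears your injection technique but cannot rule them out.

We would first inject one clutch with 2, 3 and 4 ng, each with and without p53 morpholino at 1.5 times that dose. Include p53 morpholino alone and standard control at the highest total dose. Look for cell death in the head with acridine orange at 24 to 30 hpf, then score morphology at 48 hpf. If the defects ease, p53 is involved, although oedema and curvature can also reflect toxicity independent of it. Heat the stock at 65 °C for 10 minutes beforehand so that it is fully dissolved.

The other possibility is a real phenotype that needs strong knockdown. Losing a mitotic kinesin can cause small heads and p53-dependent cell death, while losing a ciliary one can cause curvature and oedema. Suppression by p53 knockdown therefore would not settle the question alone.

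To distinguish these, try a second, non-overlapping morpholino, or rescue with mRNA lacking the binding site, starting at about 50 to 200 pg. Matching defects or convincing rescue would support specificity. If you have an antibody, measure the protein too, as strong depletion at 2 ng would let you simply work at that dose.

RT-PCR cannot confirm blocked translation, but as the design came from cDNA, map the target onto the genome. If it spans an exon junction or lies within an internal exon, the oligo may also disrupt splicing. In that case, compare 4 ng morphants with controls by RT-PCR from the flanking exons, looking for intron retention or exon skipping.

Should the results remain unclear, compare with F0 crispants or inject a null mutant, in which additional defects point to off-target activity, provided no maternal transcript remains. Before ordering a second oligo, sequence the 5′ UTR and start region in your own strain, which may differ from the accession. Send us that with your March order details so we can design against it.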